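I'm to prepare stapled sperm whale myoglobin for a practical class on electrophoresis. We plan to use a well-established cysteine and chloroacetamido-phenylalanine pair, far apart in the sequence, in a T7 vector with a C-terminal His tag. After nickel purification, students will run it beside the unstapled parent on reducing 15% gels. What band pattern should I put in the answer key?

The tidy answer is one band running ahead of the parent, since a long-range staple keeps the denatured chain compact. That assumes a proven design gives the same product however it is prepared. Yet a group able to bond within its own molecule can also bond to a neighbour, and the balance may shift with the construct and its handling.

For this myoglobin chemistry, the His tag and nickel route is known to give dimers and oligomers even at good sites, though the reason isn't known. I should expect some fast monomer, with bands near 36 kDa and above in proportions I can't predict. Students could reasonably decide that the staple was badly placed, or that stapling slows a protein down.

I'd rather change the preparation than explain that ladder. I'll insert a TAA stop ahead of the tag, purify on SP Sepharose in 20 mM potassium phosphate at pH 6.0 with a 10 to 500 mM NaCl gradient, and incubate overnight near pH 8.5. Once I've checked that batch on a gel, the key should be able to say mostly faster-running monomer, possibly with some dimer.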